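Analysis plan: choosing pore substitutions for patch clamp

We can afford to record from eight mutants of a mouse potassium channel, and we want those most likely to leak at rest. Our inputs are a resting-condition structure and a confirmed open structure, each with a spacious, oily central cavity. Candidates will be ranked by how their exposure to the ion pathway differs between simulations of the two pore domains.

Cryo-EM coordinates come from averaging frozen particles, and they do not establish whether a cavity stays filled with water. Simulations tethered to them favor conduction, since drying may depend on the inner helices shifting and rotating nonpolar residues inward. A ranking from tethered runs could therefore miss the very residues that stop the current.

Both structures will receive the same treatment:

1. We will minimize and hydrate for about 50 ns with the backbone restrained.
2. We will lift every protein position restraint for at least 200 ns without voltage, extending until water counts, helix separations, side-chain orientations and hinge hydrogen bonds stabilize. The ranking depends chiefly on this step.
3. We will collect five to ten unrestrained runs of about 1 µs at 300 mV in 1 M KCl.

Ranking will proceed on relaxed frames only if the resting pore is much drier and much less conductive than the open one. Narrowing must be small, repeatable and specific to the resting pore, without subunit separation or lipid invasion. The recordings will test whether this model has physiological relevance.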